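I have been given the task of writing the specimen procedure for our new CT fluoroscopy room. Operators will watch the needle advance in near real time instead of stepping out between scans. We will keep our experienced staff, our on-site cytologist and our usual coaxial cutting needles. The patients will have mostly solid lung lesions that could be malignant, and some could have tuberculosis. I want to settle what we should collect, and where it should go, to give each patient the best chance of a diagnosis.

Live imaging changes how we steer, but the pathologist still receives a few thin strips of tissue. Cores alone miss roughly a tenth of cancers in such lesions. A cell block from an aspirate taken afterward misses about three tenths, yet adding it halves the cores' misses because the two fail partly in different patients. The aspirate presumably captures tumor cells when the cores are skimpy or stray from the target.

First, I will agree minimum volumes with pathology and microbiology, so that dividing a sample leaves each enough.

Second, the operator will take two or three cores, using an 18-gauge needle in a 17-gauge introducer or a 20-gauge needle in a 19-gauge introducer. These remain our main specimen.

Third, the operator will remove the gun, connect a 10 mL syringe to the introducer and aspirate before pulling out. This is the step I must stress, because people will be tempted to drop it when the cores look good. About a third of the cancers that the block rescues have cores that read as benign. We will omit it if the patient becomes unstable.

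Fourth, part of the aspirate will go into 10% formalin for the block. Where infection is possible, we will hold some back, sterile and unfixed, for tuberculosis PCR and mycobacterial and fungal culture, and ask for organism stains on the cores. Where tuberculosis is common, running both PCR and culture finds more of it than running one.

Fifth, malignancy in either specimen will make the biopsy positive. Around one cancer in twenty will still slip through, so a suspicious lesion with two negative reports will need further investigation.

Finally, I will have the block and any extra core reported separately, trace negative biopsies to a final diagnosis, and count how many missed cancers each addition recovers. The room will open with cores followed by an aspirate for a cell block as its standing order.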